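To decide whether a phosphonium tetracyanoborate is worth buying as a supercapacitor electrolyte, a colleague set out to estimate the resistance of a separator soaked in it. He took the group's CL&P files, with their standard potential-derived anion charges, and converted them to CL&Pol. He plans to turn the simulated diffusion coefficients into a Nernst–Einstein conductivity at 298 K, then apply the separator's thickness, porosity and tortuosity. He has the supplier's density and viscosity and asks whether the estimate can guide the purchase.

Simulated diffusion coefficients arise from ions escaping their neighbors, so anything that artificially binds ions together carries through to the resistance. With Drude polarization, CHELPG-type charges can make tetracyanoborate clump even though the parent model seemed sound. Both ions then move about four to seven times too slowly. Because the Nernst–Einstein conductivity is proportional to D₊ + D₋, he could overestimate resistance by a similar factor and reject a useful electrolyte.

He should rebuild with atomic dipole moment corrected Hirshfeld (ADCH) charges, calculated from the optimized anion's wavefunction in Multiwfn. Equivalent atoms get their mean value, the total stays at −1, and Drudes are added afterward. The pair file must show scaled Lennard-Jones well depths solely for cation–anion interactions. Extending the scaling to all pairs could instead make the resistance ten to twenty times too small.

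The recipe has had little testing, so he should check density, look for increased anion–anion contact, and confirm that mobility ranks sensibly against a related liquid of known viscosity. Only then should he calculate resistance, remembering that Nernst–Einstein neglects correlations between ions.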